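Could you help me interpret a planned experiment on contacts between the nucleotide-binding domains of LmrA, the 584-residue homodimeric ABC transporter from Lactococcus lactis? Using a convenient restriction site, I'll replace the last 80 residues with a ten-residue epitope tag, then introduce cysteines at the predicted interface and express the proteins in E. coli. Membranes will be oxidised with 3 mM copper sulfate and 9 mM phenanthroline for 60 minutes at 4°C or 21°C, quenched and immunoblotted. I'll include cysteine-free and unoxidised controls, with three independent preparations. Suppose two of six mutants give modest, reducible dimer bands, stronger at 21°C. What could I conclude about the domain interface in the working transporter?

The first thing to check is what those 80 residues contain. A short C-terminal tag can affect ATP hydrolysis, but ABC transporters often tolerate one. Here, though, the tag replaces residues 505–584, roughly a third of a nucleotide-binding domain that runs from about residue 340 to the end.

From the conserved layout of these domains, your cut falls just after the signature motif, at about the start of Walker B. You would lose most or all of Walker B with its catalytic glutamate, along with the D-loop, the H-loop histidine and several strands of the core β-sheet. These elements coordinate magnesium, drive hydrolysis and form part of the very interface you want to map. An alignment with MsbA will show the exact boundary, but a few residues either way won't rescue it. The protein will almost certainly be inactive, and the remainder of the domain is likely to be misfolded.

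It could still give your bands. The membrane domains may insert and pair, holding two damaged domains close together, and an hour of strong oxidation can trap occasional encounters between their cysteines. Modest yields that rise at 21°C fit that explanation, although they could also come from a flexible, folded protein. Your controls would establish that the bands depend on cysteine and oxidation, and the replicates that they are reproducible, but neither tests whether the structure is native.

Rebuild the construct by PCR, adding the tag after residue 584 or at the N-terminus. Confirm that the tagged parent and each cysteine mutant retain ATPase or transport activity, then compare cross-linking without nucleotide, with ATP and after vanadate trapping.

From the present design, you could conclude only that two positions can form disulfides in a truncated protein. Neither those two nor the four negatives would tell you about the interface in working LmrA.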